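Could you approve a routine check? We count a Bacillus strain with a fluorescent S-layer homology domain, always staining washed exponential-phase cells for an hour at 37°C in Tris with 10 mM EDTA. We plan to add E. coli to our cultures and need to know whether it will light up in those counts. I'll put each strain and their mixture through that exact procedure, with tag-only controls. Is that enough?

You may be relying on a negative from cells whose surface has been chemically loosened, and such handling can remove a target before it is seen. Indeed, EDTA can abolish labelling of E. coli by this type of domain, probably by releasing a surface ligand. Anyone mapping natural binding range therefore needs untreated cells of every species.

To mislead, though, the result must be carried over from treated cells to untreated ones. Every cell you count will have had the same EDTA exposure as those in your check. If that makes E. coli dark in the check, it will do so in the counts too, and its native binding cannot change your answer.

Go ahead with the samples you listed, and record whether E. coli labels under your counting conditions.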